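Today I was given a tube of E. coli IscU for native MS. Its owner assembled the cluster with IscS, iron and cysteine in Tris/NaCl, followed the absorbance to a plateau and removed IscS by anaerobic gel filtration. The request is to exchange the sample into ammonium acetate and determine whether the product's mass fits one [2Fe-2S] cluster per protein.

A spray buffer has to support catalysis whenever the reaction takes place in it. Acetate inhibits IscS-driven assembly, so for a live time course I would use ammonium formate and check it optically against Tris/NaCl. This cluster, however, was made in Tris, and the enzyme is already gone. There is no ongoing assembly to inhibit.

I will use deoxygenated ammonium acetate as requested, keep air out and spray gently. Then I will look for a species roughly 174–176 Da heavier than apo-IscU, which would be consistent with one cluster.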